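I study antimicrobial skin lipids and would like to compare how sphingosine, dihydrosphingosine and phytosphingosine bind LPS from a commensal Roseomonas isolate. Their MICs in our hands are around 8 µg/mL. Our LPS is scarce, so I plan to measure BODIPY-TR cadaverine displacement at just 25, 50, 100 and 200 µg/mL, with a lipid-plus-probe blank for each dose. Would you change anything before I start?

All three lipids are long-tailed monoamines, and even your lowest dose is about three times their MIC. Compounds of this kind can respond strongly at a quarter of the MIC, then give less fluorescence from roughly twice the MIC. Your whole series might lie on that descending side. The suspected cause is self-quenching of probe inside lipid–LPS micelles, so your blanks could look perfect.

Spend a little LPS on titrating one lipid from 1 to 32 µg/mL. The guidance comes from sparse work with E. coli LPS, and your peak may lie elsewhere. Then, under identical conditions, run all three at 1, 2, 4 and 8 µg/mL. Lower that series if the peak comes early, or keep doubling if responses remain small and rising.

Subtract the LPS-plus-probe baseline from each reading, divide by the increase produced by 60 µg/mL colistin, and multiply by 100. Compare the lipids at equal molar concentrations before any downturn. Show points that drop beyond replicate scatter, but do not fit them or read the peak as saturation.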